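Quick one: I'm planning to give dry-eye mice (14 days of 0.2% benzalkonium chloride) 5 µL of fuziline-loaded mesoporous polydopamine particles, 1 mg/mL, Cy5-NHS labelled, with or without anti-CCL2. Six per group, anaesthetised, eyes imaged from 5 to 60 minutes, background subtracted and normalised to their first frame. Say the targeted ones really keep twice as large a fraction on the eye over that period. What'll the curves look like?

Let's start with volumes. We add 5 µL, carrying 5 µg of particles, to a tear film of roughly a few tenths of a microlitre. Much of that can spill before five minutes, while anaesthesia slows later clearance by suppressing blinking and tearing. So our curves describe only what remains at the first frame, which matches the period you specified.

Next we ask whether brightness tracks amount. Polydopamine quenches Cy5, but constant quenching cancels on normalisation. It also absorbs light: at roughly 5 absorbance units per centimetre, a 10–100 µm film gives only 0.005–0.05, far too little to hide a twofold difference. A lingering bead of liquid could flatten the earliest points. Released dye could brighten, but amide-linked Cy5 should hold for an hour, provided unbound dye was washed out.

We should therefore see both curves start at 100%, fall fastest early and then flatten, with the targeted curve separating upwards to about twice the control. As an illustration, 20% remaining at 60 minutes would pair with 40%. For simple exponential loss, those correspond to half-lives of about 24 and 42 minutes. The ratio starts at one by construction and can reach two only once the control has fallen to 50% or less.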